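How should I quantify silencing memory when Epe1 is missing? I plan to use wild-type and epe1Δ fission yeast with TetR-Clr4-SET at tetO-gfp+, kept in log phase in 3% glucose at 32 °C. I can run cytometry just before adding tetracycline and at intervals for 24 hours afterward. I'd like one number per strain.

Best answer: You're comparing persistence between genotypes, which misleads if one begins with less of the state being followed. That happens here when Epe1 is lowered through nutrient signaling. For reasons still unknown, git3Δ and low glucose weaken silencing before release, and dividing by the starting fraction can't repair the comparison.

But you are deleting epe1 itself, in ample glucose. Both of your strains have intact initial silencing under those conditions, so the standard release assay is suitable.

Set an off gate at the 99th percentile of GFP-negative cells and keep it fixed. For each strain, divide the off fraction at 24 hours by the fraction before tetracycline, and report that as retention, with the number of doublings alongside. Expect GFP to rise in wild type while epe1Δ stays mostly off.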